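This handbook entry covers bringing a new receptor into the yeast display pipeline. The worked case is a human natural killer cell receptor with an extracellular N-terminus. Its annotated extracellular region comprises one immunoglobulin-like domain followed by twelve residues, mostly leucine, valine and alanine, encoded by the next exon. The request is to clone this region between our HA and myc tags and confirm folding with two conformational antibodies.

The twelve mostly hydrophobic residues after the domain deserve attention. Such a tail can strongly reduce both tags and nearly eliminate conformational binding, making a usable fold look defective.

1. Design a second insert ending at the exon junction, provided the fold, structural cysteines and epitopes survive. The annotation marks topology and may overshoot the domain.

2. Exclude the native signal peptide from both inserts, because it can do similar harm and the vector has its own.

3. Induce both constructs three times independently. The effect is known from one protein and needs measuring here.

4. Set voltages using a well-displayed control, because the longer construct may be very dim.

5. Divide tag and antibody geometric means by the shorter construct's values. Two reduced tags mean poorer display, a steeper antibody drop suggests misfolding, and myc loss alone suggests truncation.

6. Heat cells for ten minutes at about 45 to 75 °C, cool, and stain, since lost binding confirms conformational recognition.

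7. Advance the better construct. Consider stabilizing mutations only if binding stays weak, because trimming cannot repair an unstable fold.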